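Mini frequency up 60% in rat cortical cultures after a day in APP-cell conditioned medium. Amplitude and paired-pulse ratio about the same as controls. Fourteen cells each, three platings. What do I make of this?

My best bet is more functional synapses or a selective increase in spontaneous release. Unchanged amplitude argues against a large change in quantal size, but an unchanged paired-pulse ratio doesn't exclude altered evoked release. It's still provisional, because mini frequency varies widely and you have only three independent preparations.

I'd work through it in this order:

1. Plot the cells by plating. If all three shift the same way, add about three more platings, recorded blind, and include plating in the analysis.
2. Check the control medium. It should be conditioned by matched parental or empty-vector cells, since spent medium differs in glutamate, growth factors and osmolarity.
3. Stain sister coverslips for VGLUT1, PSD-95 and MAP2. More paired puncta per dendrite length would support added synapses. If density is unchanged, surface GluA1 staining can reveal unsilencing, while synaptotagmin-1 antibody uptake in TTX tests spontaneous vesicle turnover.
4. Immunodeplete Aβ alongside a mock depletion. The medium also contains soluble APPα, which can promote synapse formation, so use 4G8, because 6E10 removes both. Medium from cells treated with a γ-secretase inhibitor is an alternative, provided you control for drug carryover.

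If Aβ is responsible, it might also mask a fall in the ratio by desensitizing AMPA receptors. The evidence is mixed and may not apply to cortical cultures, so check evoked release directly with FM1-43 or pHluorin imaging before calling it unchanged.

For now, report increased mini frequency without calling it presynaptic or Aβ-dependent. Before repeating, freeze one large batch of medium in single-use aliquots and measure its Aβ by ELISA.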